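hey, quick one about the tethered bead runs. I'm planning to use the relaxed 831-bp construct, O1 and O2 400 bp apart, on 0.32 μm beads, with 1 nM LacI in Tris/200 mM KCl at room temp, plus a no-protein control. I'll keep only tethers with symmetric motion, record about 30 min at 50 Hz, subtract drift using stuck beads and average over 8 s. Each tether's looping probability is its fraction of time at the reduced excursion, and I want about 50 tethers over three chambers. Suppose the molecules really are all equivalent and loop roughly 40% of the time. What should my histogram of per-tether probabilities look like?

The width depends on how many independent looping events each tether gets through. Thirty minutes at 50 Hz gives 90,000 frames, but the useful sample size is set by how slowly the molecule switches.

On relaxed DNA, LacI looped and unlooped periods can last from tens of seconds to many minutes. Operator occupancy adds slow memory too. At 1 nM, each operator can hold its own tetramer, which blocks looping until one leaves, and LacI can stay on O1 for minutes. A trace can therefore contain bursts of switching separated by long waits.

For a simple two-state process, the standard deviation of the looped fraction is about √[2p(1−p)τ/T], where T is the recording length and τ is the correlation time, the inverse of the sum of the two switching rates. As rough examples, with p = 0.4, loops lasting one minute and gaps of 1.5 minutes give a standard deviation of 0.10. Five-minute loops and 7.5-minute gaps give about 0.2, with only two or three cycles per recording. Occasional longer dwells widen it further.

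Your symmetry filter, drift correction and 8 s averaging help you assign states, but they cannot reduce this sampling spread. More tethers sharpen the mean without narrowing the histogram, which takes longer recordings. Before reading any spread as differences between molecules, compare it with simulated 30-minute traces drawn from your pooled dwell times.

So expect a broad, ragged histogram, even with identical molecules. Its exact width depends on your kinetics, but values from roughly 0.1 to 0.7 would be unsurprising, and with long dwells some tethers will sit near 0 or 1. The mean of 50 should still be about 0.40, give or take roughly 0.03, with the no-protein controls piled up at zero.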